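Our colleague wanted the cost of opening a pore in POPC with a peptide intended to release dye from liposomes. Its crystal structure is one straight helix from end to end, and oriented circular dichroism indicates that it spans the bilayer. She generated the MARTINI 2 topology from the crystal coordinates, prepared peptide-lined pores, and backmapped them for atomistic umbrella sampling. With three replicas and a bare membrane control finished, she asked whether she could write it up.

Preparation can mislead when a crystallographic kink becomes a coarse-grained hinge in a peptide that should span the membrane. Trapped U shapes then survive backmapping and can inflate an apparently converged free energy by tens of kJ/mol. Her crystal structure, however, is a straight helix, so copying it already gave continuous helical restraints. There is no hinge to remove, and she can write up the calculation as planned. Experience with this preparation varies between labs, so she should include the usual check of peptide shapes before and after backmapping.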